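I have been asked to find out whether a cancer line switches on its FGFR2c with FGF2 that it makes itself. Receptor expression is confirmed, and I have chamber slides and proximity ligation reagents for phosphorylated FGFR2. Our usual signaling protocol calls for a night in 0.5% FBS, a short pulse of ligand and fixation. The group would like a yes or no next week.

What would a no mean under that protocol? The ligand I care about comes from the cells, and its production may depend on serum. I could starve the loop away overnight and still be reassured by a bright response to added FGF2.

So my main arm will spend the 16 hours in fresh 10% FBS, with 0.5% as a comparison. Each needs four wells for the closing 30 minutes: vehicle, FGF2 at 10 ng/mL, infigratinib at 300 nM, and the combination, all containing heparan sulfate at 5 µg/mL. I will count puncta per nucleus and include single-antibody controls.

I also need FGF2 staining in unstimulated wells from each arm. The evidence for ligand loss is narrow, and other labs see some FGF loops continue without serum in different cells, so I must check ours. A starved negative counts only if the staining holds up.

Cellular FGF2 with high, inhibitor-sensitive basal signal would be a provisional yes. Since serum might be the activator, I would follow with neutralization and ligand knockdown.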